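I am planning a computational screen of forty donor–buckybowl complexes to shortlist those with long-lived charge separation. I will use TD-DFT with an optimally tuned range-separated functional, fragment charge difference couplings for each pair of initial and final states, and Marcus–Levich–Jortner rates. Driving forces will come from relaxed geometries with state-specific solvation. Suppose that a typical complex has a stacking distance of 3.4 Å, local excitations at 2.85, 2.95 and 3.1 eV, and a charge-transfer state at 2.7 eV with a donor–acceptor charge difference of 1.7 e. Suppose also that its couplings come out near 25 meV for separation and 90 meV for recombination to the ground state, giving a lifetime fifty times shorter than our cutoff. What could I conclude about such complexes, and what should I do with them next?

The obvious reading is that these complexes recombine too quickly and should be dropped. Since the rate scales with coupling squared, reaching the cutoff would require 90/√50, or about 13 meV. The question is whether the calculation could be that far out.

The 3.4 Å contact is ordinary for stacking and permits couplings of tens of meV. Tuning and state-specific solvation address the usual gross errors in charge-transfer energy, although recombination probably lies in the inverted region, where modest errors in driving force or reorganization energy can shift rates tenfold or more. Omitted decay channels would only shorten the lifetime.

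The state's identity is less secure. Complete transfer of one electron gives a charge difference of 2 e, so 1.7/2 indicates about 85% transfer. The nearest local excitation is only 2.85 − 2.7 = 0.15 eV away, with two more just above. The state may therefore contain local excitation that a pairwise treatment cannot remove.

This affects the two couplings differently. The separation calculation explicitly unmixes a local excitation from the charge-transfer state. The recombination calculation includes only the ground state as partner, so any local admixture remains. A sensible 25 meV therefore does not validate the 90 meV. Across that large gap, a transition charge difference of only about 0.090 × 1.7/2.7 = 0.057 e produces the entire coupling.

Against this, a strictly local transition moves no net charge between fragments, so contamination could be small, and correcting it could move the coupling either way. The stated numbers do not settle its size, and it could vary enough between complexes to change their ranking.

These complexes should thus be classed as provisionally short-lived, without being discarded yet. The next step is multistate fragment charge difference on about five spanning the range of mixing, including the ground, charge-transfer and all three local states together. If couplings barely change, the complexes can be deprioritized. If they change substantially, all forty should be recomputed before shortlisting. Some revision is likely, while a full sevenfold reduction seems less likely than not, a judgement held with only moderate confidence.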